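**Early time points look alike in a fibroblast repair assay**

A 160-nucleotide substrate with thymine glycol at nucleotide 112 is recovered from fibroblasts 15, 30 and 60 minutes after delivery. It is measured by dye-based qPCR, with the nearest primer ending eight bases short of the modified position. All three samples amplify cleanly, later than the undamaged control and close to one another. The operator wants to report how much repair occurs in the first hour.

Reporting these signals as a quick burst of repair followed by a plateau could credit the cells with the polymerase's work. Thymine glycol blocks copying incompletely, so this layout can show around 6% repair where none has occurred.

**Main fix**

1. Move the primer over the lesion so that it finishes one base beyond. Counting from the template's 5′ end, its terminal base should pair with 111, and the preceding A should face 112. Expect the overlap to hold damaged DNA back by some five to six cycles.
2. Check that the master mix contains non-proofreading Taq with no proofreading enzyme blended in. Proofreading collapses the delay to roughly one cycle, possibly by trimming the primer.
3. Compare primers finishing opposite 113, 112, 111 and 110 on pure damaged and undamaged DNA, because the preferred position is known from just one sequence context. Choose the greatest separation that retains efficient control amplification.

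**If background persists**

4. Lower the annealing temperature from 64 to 60 °C over ten cycles, then run thirty at 60 °C. Background can fall to around 1%.
5. If needed, put one locked nucleic acid at the 3′ terminus. It slows amplification, and a second nearly abolishes it.
6. Adjust input, beginning within 1 attomole to 1 femtomole. Too little risks false positives, while too much amplifies during touchdown.
7. Make sure the complementary strand is 3′-blocked and lacks the other primer's site.

**Recalculate and verify**

8. Measure a lesion-free reference on the same molecule, and find ΔCt = Ct(test) − Ct(reference). Subtract the ΔCt of an undamaged control handled in parallel to get ΔΔCt.
9. Provided amplification nearly doubles each cycle, calculate f = 2^(−ΔΔCt). Obtain b the same way from untreated damaged substrate, and report (f − b)/(1 − b).
10. Confirm that known mixtures resolve low repair levels and that NTH1 knockdown lowers the estimate. Match cell passages, since readings can drift by several cycles between them.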